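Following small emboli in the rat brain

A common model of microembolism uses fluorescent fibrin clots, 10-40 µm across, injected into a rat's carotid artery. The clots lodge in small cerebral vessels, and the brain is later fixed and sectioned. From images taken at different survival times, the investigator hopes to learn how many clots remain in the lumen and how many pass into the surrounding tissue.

Survival time is the decisive choice. Clots can persist for days in mice, but in rats they can become undetectable in both vessels and parenchyma within 24 hours. Daily sampling may therefore leave nothing to classify.

Begin with a pilot, collecting brains immediately and at 1, 3, 6 and 24 hours. The first group establishes that clots arrive and that their label survives processing. Include a known number of polystyrene beads of another color, keeping the dose low because beads cause occlusion and leakage. Exclude brains with few or no beads as failed deliveries.

Count both particles in the same sections. The fraction of clots remaining is approximately the clot-to-bead ratio divided by its value immediately after injection, although fragmentation can inflate it. Schedule the main experiment while enough clots remain to score. To study extravasation over days, use beads, whose behavior should not be attributed to fibrin.

The pilot matters because the evidence is limited and these intervals are provisional. Other preparations, especially larger or lysis-resistant clots, may last longer.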